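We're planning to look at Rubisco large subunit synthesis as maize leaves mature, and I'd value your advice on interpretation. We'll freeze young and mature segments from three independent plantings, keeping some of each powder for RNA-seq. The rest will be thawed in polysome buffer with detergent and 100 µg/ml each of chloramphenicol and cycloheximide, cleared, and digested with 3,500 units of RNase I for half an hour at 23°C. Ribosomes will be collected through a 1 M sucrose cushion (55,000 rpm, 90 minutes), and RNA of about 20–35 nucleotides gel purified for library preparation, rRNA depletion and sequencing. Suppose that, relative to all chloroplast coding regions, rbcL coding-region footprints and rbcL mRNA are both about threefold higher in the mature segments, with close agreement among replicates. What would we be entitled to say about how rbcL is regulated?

Ribosome profiling was developed on cytosolic ribosomes and assumes that protected fragments mostly come from ribosomes. Chloroplasts do test that assumption, because PPR and related proteins protect RNAs of similar length. However, their best-known sites, including the one stabilising rbcL, lie mainly in untranslated regions, and small protein complexes pellet poorly through sucrose. To create your result, they would have to supply a large share of the coding-region reads on a very heavily translated message. That is unlikely, and coverage spread along rbcL with three-nucleotide periodicity would confirm it.

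The method also assumes that the relevant molecules are recovered. Your chloramphenicol arrests plastid ribosomes, detergent releases those on thylakoids, and thorough frozen grinding opens the bundle sheath cells where rbcL is expressed. The RNA-seq needs rRNA depletion and random priming, since poly(A) selection misrepresents chloroplast messages. With that ordinary choice, there's no evident reason for a bias that would produce matching threefold changes.

Finally, both measurements are shares of the chloroplast total, which itself changes during development and can be heavily influenced by psbA. That limits absolute claims, but your comparison is already framed in relative terms. Recalculating without psbA will show how much it matters.

You can say that rbcL's share of chloroplast ribosome footprints rises about threefold with maturation, and that the rise in its relative mRNA abundance is sufficient to account for this. Footprints per mRNA are essentially unchanged relative to the chloroplast average, so these stages show no evidence of an rbcL-specific change in translational efficiency. Reading footprints as synthesis carries the usual assumption of similar elongation rates. The data don't separate increased transcription from greater mRNA stability, or exclude a translational change shared across the chloroplast.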